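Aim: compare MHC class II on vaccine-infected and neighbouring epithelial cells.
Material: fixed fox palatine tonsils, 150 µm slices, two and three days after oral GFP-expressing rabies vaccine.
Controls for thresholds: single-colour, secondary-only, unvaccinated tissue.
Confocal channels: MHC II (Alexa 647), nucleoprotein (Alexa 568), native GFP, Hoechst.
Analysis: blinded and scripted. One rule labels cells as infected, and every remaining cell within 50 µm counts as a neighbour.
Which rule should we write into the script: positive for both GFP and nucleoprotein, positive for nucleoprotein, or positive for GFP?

Every cell that fails the rule can become a neighbour, so a strict rule is not automatically a cautious one. Missed infected cells will cluster around detected ones, exactly where the comparison group is drawn.

What could go wrong with every control looking clean? Single-colour, secondary-only and unvaccinated samples deal with bleed-through, nonspecific binding and autofluorescence. They guard against false positives, leaving little to gain from demanding two markers. None shows how many infected cells go undetected.

Which marker is likelier to miss them? GFP is soluble, loses some fluorescence on fixation, and can leak from damaged cells. By days two and three, some infected epithelial cells may be deteriorating or suppressing viral expression. Nucleoprotein is abundant, accumulates in stable cytoplasmic inclusions and is amplified by immunostaining, so it should remain visible more reliably. Either rule requiring GFP risks moving those cells into the neighbour group, where their MHC II could erase a real difference or pass for a bystander response.

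Could nucleoprotein merely be leftover inoculum? Some might persist on the surface, but that is much less likely to explain inclusions within cells days after dosing.

The stronger argument for GFP is thickness. Antibodies may not reach the middle of a 150 µm slice, whereas native GFP needs no penetration. But MHC II is also detected by antibody, so finding infected cells in an unstained core would only add falsely low measurements. The comparison is meaningful only at depths where staining works, which removes most of GFP's advantage.

Even there, an occasional green cell might fall below the nucleoprotein threshold, and it would hardly be a credible uninfected neighbour.

Write nucleoprotein positivity into the script as the rule, with two precautions. Exclude GFP-only cells from the neighbour pool, and plot both antibody signals against depth in a few stacks before fixing the analysis volume. If either fades, analyse both groups only at depths where both signals hold steady; otherwise, use the whole stack.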